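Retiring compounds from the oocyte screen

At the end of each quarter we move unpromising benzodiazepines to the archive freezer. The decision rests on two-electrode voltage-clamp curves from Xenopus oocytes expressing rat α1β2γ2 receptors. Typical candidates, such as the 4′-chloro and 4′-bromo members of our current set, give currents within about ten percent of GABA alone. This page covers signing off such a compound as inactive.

An unchanged current is insufficient for sign-off. A compound can enhance the response at the classical site and depress it elsewhere, hiding inhibition of roughly a third of the current. A 4′ halogen on the pendant phenyl should raise your suspicion.

1. Record each candidate from about 1 to 3000 nM, both alone and in 3 µM flumazenil. This is the decisive step, because blocking the classical site lets hidden inhibition pull the current below the GABA-plus-flumazenil baseline.

2. Pre-apply the drugs to let them equilibrate, then give GABA near EC10, where modulation is easily seen. Take a fresh oocyte whenever washout is incomplete.

3. Include diazepam with and without flumazenil. Its potentiation must disappear, or you cannot trust the block.

4. Express each response against its own baseline, so that flumazenil's effects are not credited to the candidate:

   A = I(GABA + compound) / I(GABA)

   B = I(GABA + flumazenil + compound) / I(GABA + flumazenil)

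5. Correct both ratios with time-matched controls, because currents can fade unaided. After at least four independent experiments, accept inhibition that deepens with concentration to a plateau whose confidence interval excludes 1.

6. Withhold sign-off if either curve moves. Falling B with flat A is unmasked inhibition, consistent with opposing actions. Similar declines place inhibition outside the classical site. A rise confined to A is classical-site potentiation. Rises in both call for more flumazenil to separate competition from another site.

7. If neither moves, write "no detectable modulation under these conditions." Only then use diazepam competition to seek silent binding, since inhibition elsewhere would imitate antagonism.

8. Describe cancellation as provisional. Support is slight and limited to this subtype, and neither the inhibitory site nor the human consequences are known. You can check it with receptors lacking a working benzodiazepine site, which should be inhibited without flumazenil.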